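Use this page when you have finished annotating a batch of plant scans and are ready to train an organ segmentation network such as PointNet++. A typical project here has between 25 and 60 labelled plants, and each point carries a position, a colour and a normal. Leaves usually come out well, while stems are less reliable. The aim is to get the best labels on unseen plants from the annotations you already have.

The setting most easily underestimated is the strength of coordinate jitter. Keeping it near scanner error, or below stem thickness, can leave it ten times too weak.

1. Set aside validation plants and a separate final test group, because plants used to choose settings give optimistic scores.
2. Rescale every plant to a height of 1, so that one noise setting means the same for all of them.
3. Calculate normals now. They will then carry the true surface orientation even after the points move.
4. Each time a training cloud is loaded, add a new, independent Gaussian draw with standard deviation σ to every x, y and z. Fresh draws stop the same positions recurring. Do not alter colours, normals, labels or evaluation clouds.
5. Disable default noise clipping, or your large settings will silently become small ones.
6. Run σ = 0, 0.02, 0.04, 0.08 and 0.12. Keep settings that turn plants into shapeless fuzz, since these can gain around 15 points of stem F1 where realistic noise gains next to nothing. The likely but unproven reason is that the network must abandon memorised positions for other features.
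7. Rank settings by validation stem F1 averaged across seeds, because the class average may show only a third of the change. Treat gaps of two or three points as ties.
8. Increase σ further if the score is still improving, then pick a value inside the plateau, where small differences matter little.
9. Verify that held-out loss has stopped climbing during training, as a climb signals overfitting. Then score the test group once.
10. Also try fresh point subsamples every batch and rotation about the vertical, which both tend to help. With leaf instance labels, try rotating leaves about the vertical through their bases or swapping them within a cultivar. Compare anything that resamples against resampling alone, so that credit goes to the right change.

The evidence is narrow, and gains may shrink with combined methods, early stopping or more plants. Retain small σ values if you have only coordinates or recompute normals afterwards, because strong jitter could then hurt.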